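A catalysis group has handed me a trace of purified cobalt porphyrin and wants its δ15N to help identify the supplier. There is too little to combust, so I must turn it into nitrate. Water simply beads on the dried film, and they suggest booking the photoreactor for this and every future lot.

Insolubility alone does not show that light is needed. Vanadyl octaethylporphine is also hydrophobic, yet persulfate converts it almost fully without irradiation, provided the reagent is strongly alkaline. Poor yields probably come from too little base. I will autoclave dried portions in 1 mL of 0.05 M potassium persulfate in 0.5 M NaOH for 55 minutes at 120°C, budgeting four nitrates per molecule. This is unproven for cobalt complexes, so the six-hour ultraviolet step in dichloromethane stays until treated and untreated splits match in yield and δ15N.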